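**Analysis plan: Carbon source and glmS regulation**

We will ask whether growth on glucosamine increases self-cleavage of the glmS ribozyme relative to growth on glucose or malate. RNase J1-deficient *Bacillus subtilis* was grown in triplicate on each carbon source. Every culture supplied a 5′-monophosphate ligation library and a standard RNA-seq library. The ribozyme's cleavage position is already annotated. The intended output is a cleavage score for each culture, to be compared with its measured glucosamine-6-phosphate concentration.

The score will be read starts at +3 divided by local RNA-seq coverage, both normalized for depth, where +1 immediately follows the annotated cut. Scoring +1 would suggest almost no cleavage in any medium, because the ribozyme leaves an unligatable 5′-hydroxyl. In this background, an unknown activity trims off two nucleotides, creating the monophosphate we detect. We will also inspect downstream positions for further trimming.

The fraction trimmed is unknown and might vary between media. Before attributing differences to cleavage, we will check them in kinase-treated libraries, which should also capture +1.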